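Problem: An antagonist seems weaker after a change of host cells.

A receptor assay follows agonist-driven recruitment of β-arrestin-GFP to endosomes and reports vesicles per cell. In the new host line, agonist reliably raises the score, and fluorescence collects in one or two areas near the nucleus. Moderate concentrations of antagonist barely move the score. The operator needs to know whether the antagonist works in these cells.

The usual response is to trust the existing score because the agonist control passes. However, crowded endosomes can segment as a single object, which remains a single object after losing much of its arrestin. Counts then register activation but miss partial blockade. Requiring several vesicles for a positive call only excludes real responders.

Work through the following, beginning with stored images.

1. Compare agonist and buffer wells by eye. Establish whether responders have a few large clusters, and raise any size ceiling that rejects them.

2. Add up the punctate area in each cell. Also divide the mean brightness of its puncta by that of its other cytoplasm, which partly corrects for reporter level. Record the proportion of cells with no puncta, whose area is zero and whose ratio cannot be calculated.

3. Where large clusters dominate, base the assay on area and the brightness ratio. Retain counting where vesicles are numerous and distinct. Let appearance and controls decide, without reference to the antagonist's significance.

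4. Rate each measure by subtracting the buffer median from the agonist median and dividing by √(MAD₁² + MAD₂²). Each group's MAD is its median absolute deviation across wells multiplied by 1.4826.

5. Confirm that a submaximal agonist concentration reads between the controls. This remedy has only limited support, from a different recruited protein, so it needs local validation.

6. Repeat the time course. The new host may be slower, and an antagonist can postpone the response.

7. Titrate the antagonist in the presence and absence of agonist on independent plates, keeping every measure in the report.

A drop in both area and ratio points to less recruitment at the sampled time, even with a flat count. A flat count by itself settles nothing. Rule out toxicity using cell numbers, and view an endosomal marker, since redistribution of endosomes can alter area too.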